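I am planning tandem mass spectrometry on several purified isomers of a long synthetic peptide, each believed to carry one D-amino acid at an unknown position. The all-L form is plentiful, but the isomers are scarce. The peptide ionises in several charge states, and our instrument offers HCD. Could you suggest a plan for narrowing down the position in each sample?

Settle the precursor charge before using the isomers. Lower charge seems appealing because protons are less mobile, but it can lose the site information while still giving complete ladders. Compare charges using a known central epimer against the all-L form. Without one, start with 4+ for a lipidated peptide of about thirty residues. For other peptides, the higher abundant charge is only a guess.

Record about twenty spectra per sample, starting at 20% normalised collision energy and tuning for contrast. Match b and y ions within 10 ppm, with charges kept apart, and normalise each to their summed intensity. Subtract the reference from the isomer for every doubly charged y ion, then t-test the differences. Reference against reference should come out near zero.

For N residues, the strongest significant increase at y(n) suggests residue N − n or its predecessor. Quote a window of about three residues. Only central sites are expected to respond, so treat flat profiles as unresolved. Validation so far covers a single peptide, so confirm assignments with synthetic epimers.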